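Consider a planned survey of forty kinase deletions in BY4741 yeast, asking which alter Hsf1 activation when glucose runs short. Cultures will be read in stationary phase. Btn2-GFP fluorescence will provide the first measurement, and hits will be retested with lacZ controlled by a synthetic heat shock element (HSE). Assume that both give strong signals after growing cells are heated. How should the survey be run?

Establish which reporter detects starvation before making the retest compulsory. Glucose starvation can raise Btn2-GFP, most clearly in stationary phase, while HSE-lacZ responds poorly despite working with heat. The retest could then reject every hit. Support for this contrast is thin and findings differ among laboratories, so check it locally.

Using three wild-type cultures per reporter, shift exponential cells from 2% to 0.05% glucose, with controls shifted to 2%. Grow them to stationary phase, then give 3 hours in matching fresh medium. Include a second low glucose level and an earlier sample. Run the heat control, 42°C for 20 minutes, at A600 0.2–0.8, because stationary cells can lose that response.

A rise in Btn2-GFP alone does not establish Hsf1 involvement. The first tests to try are measuring BTN2 mRNA and mutating its promoter's HSEs. An unchanged response should not be assigned to Hsf1.

Keep the lacZ requirement if both reporters detect starvation at the same dose, time and phase. If only GFP does, score the kinases by fluorescence, using a second stress to check the reporter in each deletion.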